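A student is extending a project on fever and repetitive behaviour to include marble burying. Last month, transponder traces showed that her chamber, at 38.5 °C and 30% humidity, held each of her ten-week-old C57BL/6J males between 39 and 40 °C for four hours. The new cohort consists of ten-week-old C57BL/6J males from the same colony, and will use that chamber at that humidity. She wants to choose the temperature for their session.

Most people would reuse 38.5 °C, and here they would be right.

**1. When would reusing a setting be unsafe?**

It becomes risky when the strain changes. Strains can need air temperatures about 5 °C apart to reach the same body temperature, so an unfamiliar one is brought up from several degrees lower. A different chamber, humidity, sex or age also warrants a recheck.

**2. Which fact decides this case?**

Both cohorts are C57BL/6J, with everything else about the heating unchanged. The new behavioural assay happens afterwards and cannot alter how they warm. Last month's traces therefore apply, and another pilot would use animals needlessly.

**3. How should she run the day?**

She should set 38.5 °C and follow her normal temperature monitoring and stopping rules. All mice, including controls, get 0.5 ml of saline at the start, midpoint and end. She then allows twenty minutes apiece at 32 °C, 28 °C, 23 °C and room temperature. Marble burying begins once temperatures have normalized and the burst of grooming is over.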